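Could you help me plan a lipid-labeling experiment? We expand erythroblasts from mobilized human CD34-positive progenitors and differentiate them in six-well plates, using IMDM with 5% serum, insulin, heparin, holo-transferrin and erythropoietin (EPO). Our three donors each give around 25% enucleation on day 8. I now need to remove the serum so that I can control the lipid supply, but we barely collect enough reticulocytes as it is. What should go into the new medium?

Replace IMDM with human plasma-like medium (HPLM), and add a cholesterol source when you remove the serum. The base is where you stand to gain most. IMDM's salts and nutrients depart from those in blood, and it can restrict maturation even with 10% plasma present. HPLM can give about twice the enucleation by day 8, along with higher counts, so reworking only your additives would probably leave you short.

1. Prepare HPLM with 500 µg/mL holo-transferrin and 3 U/mL EPO. Leave out insulin and heparin, which you do not need.

2. Add either 10 µg/mL low-density lipoprotein or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. The second gives you tighter control of lipids. Cholesterol is serum's main contribution, and without it viable counts drop within three days.

3. Divide each donor's cells among that medium, HPLM with 2% human serum, and IMDM with 2% human serum. Keep transferrin, EPO, density and feeding identical. The two serum arms isolate the effect of the base, while the two HPLM arms show the cost of going serum-free, which should be small or absent.

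4. Feed with fresh medium on days 3 and 6. You can drop EPO after the first three days, but maintain transferrin and the serum or its substitute through day 6.

5. Collect around day 8, when numbers have plateaued. Gate enucleated cells as CD235a-positive and DRAQ5-negative, keep free nuclei under about 7 µm out of your counts, and verify with cytospins.

6. Rank the conditions by viable cell count × enucleated fraction ÷ cells seeded. A percentage can climb without giving you any more cells to label.

Do keep the IMDM arm. These HPLM recipes work for CD34-derived erythroblasts, but the size of the advantage rests on limited evidence, and the components behind it are unknown. Until you have your own comparison, describe your 25% as a day 8 IMDM value that the base probably constrained.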